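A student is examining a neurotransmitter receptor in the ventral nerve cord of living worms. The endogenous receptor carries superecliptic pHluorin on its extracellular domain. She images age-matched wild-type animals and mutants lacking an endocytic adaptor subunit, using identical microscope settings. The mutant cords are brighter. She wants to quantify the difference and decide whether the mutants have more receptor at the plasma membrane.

Compare background-corrected intensities in the usual way, and read the increase as more surface receptor.

**Question 1. When would brightness be a poor guide to surface abundance, and does that apply here?**

It can mislead when an animal continuously secretes a GFP nanobody that binds the receptor. Bound label is carried inside, where enough may remain fluorescent to exceed the surface signal. Blocking endocytosis then cuts off the main source of light and can make cells dimmer. This student's receptor carries pHluorin, which is bright at extracellular pH and nearly dark in acidic compartments. After internalization, the tag faces the endosome lumen and is quenched as it acidifies. Past uptake therefore leaves no bright store, and she can proceed without correcting for one.

**Question 2. How should she calculate the change?**

First, select the same stretch of cord in each animal, blind to genotype, and confirm that no pixels are saturated. Second, sum the fluorescence over the same depth in every stack. Third, subtract background, calculated as the mean of a neighboring region multiplied by the measured area. Fourth, divide by cord length to obtain one value per worm. Fifth, divide each value by the wild-type mean from that imaging session. Finally, report the ratio of mutant to wild type with a confidence interval, treating animals as the replicates.

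**Question 3. What can she conclude?**

If the interval lies above one, the data support increased surface receptor in the mutant. That fits slower removal from the membrane, and it is the direction expected from a surface-selective reporter. Intensity alone does not give an internalization rate, because greater synthesis or delivery could also raise surface levels. She would need further measurements to establish the mechanism, but the ordinary comparison answers the question she asked.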